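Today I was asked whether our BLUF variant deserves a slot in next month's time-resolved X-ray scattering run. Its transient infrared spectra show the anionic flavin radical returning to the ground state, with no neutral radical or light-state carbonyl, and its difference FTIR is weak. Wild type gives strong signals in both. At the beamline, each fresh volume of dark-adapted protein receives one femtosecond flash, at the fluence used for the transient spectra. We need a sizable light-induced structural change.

I will rank the samples by light-state yield per flash, which puts wild type in the slot. Spectra like these can undersell a variant when the question is activity under steady light, because rare conversions accumulate and difference FTIR omits protein already active in darkness. Here each volume gets one flash, so nothing accumulates, and any pre-activated protein would cancel from the scattering difference too. The transient infrared already measures the yield we depend on. I can take it at face value and leave the variant out, with no further assays.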